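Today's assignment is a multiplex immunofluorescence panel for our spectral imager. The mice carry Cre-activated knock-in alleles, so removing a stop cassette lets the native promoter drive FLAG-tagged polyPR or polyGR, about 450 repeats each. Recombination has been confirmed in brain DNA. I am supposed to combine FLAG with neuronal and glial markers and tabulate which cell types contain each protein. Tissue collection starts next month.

My table would treat a FLAG-negative cell as lacking protein, which is unsafe for long polyPR under a native promoter. It can be present yet unstainable while matched polyGR is obvious. An anti-PR channel could be equally blank, since it also needs enough accessible epitope after fixation. Nuclear staining of short, overexpressed PR promises nothing here. I need proof of expression that does not depend on sections.

1. I will freeze one hemisphere unfixed from each animal, including wild types, and fix the other.

2. I will run quantitative RT-PCR between a shared upstream exon junction and FLAG, avoiding the repeat and the wild-type allele. ΔCt is target Ct minus housekeeping Ct. Subtracting the GR line's mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt). Equal transcripts would not guarantee equal protein.

3. I will homogenize frozen tissue in RIPA plus 2% SDS, sonicate it, and keep the supernatant after 20 minutes at 13,000g at room temperature.

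4. I will measure each repeat with a sensitive sandwich immunoassay, which is the decisive test. Wild type defines background, and the other line tests specificity. Without calibration, I cannot compare PR and GR amounts.

5. I will try FLAG and repeat antibodies singly before building the panel. GR brain controls for FLAG, and tissue with known PR aggregates, if available, controls for anti-PR. The precedent is a single pair of lines of another design, so ours deserve this check.

6. I will assign cell types only where staining exceeds wild type.

If PR lysate is positive and sections are blank, I will present both with the transcript data and enter "expressed, distribution undetermined." I cannot borrow GR's cell types, and I will not promise a staining remedy. Phenotyping should proceed, because unstainable PR can still harm neurons. If lysate is negative too, I will examine assay sensitivity and repeat integrity.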